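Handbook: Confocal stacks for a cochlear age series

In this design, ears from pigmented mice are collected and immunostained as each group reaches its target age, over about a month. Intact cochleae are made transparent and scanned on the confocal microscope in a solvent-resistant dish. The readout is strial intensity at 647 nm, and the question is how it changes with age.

Most people would accumulate the ears in dibenzyl ether (DBE) and scan them together. However stable the dye, storage beyond one to two weeks produces strial background at 647 and especially 790 nm that can outshine the label. The earliest groups would gain most, mimicking an age effect. The pinhole cannot reject light arising within the stria itself.

1. **Book a session for each age, at fixed settings.** Every group must be scanned within a week of entering DBE.
2. **Begin three days beforehand** to keep exposure short. Use hourly steps of 20, 40, 60, 80 and 100% ethanol, fresh 100% overnight, 2:1 dichloromethane:ethanol for three hours, two 15-minute dichloromethane rinses, and a day in DBE.
3. **For a single session, go from ethanol into ethyl cinnamate instead.** Ears keep for several weeks in darkness at room temperature. Check that residual pigment does not hide your target.
4. **Leave tubes off the rocker** to protect the organ of Corti.
5. **Track no-primary controls over storage time.** The limits are only approximate, and strial brightening reveals yours.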